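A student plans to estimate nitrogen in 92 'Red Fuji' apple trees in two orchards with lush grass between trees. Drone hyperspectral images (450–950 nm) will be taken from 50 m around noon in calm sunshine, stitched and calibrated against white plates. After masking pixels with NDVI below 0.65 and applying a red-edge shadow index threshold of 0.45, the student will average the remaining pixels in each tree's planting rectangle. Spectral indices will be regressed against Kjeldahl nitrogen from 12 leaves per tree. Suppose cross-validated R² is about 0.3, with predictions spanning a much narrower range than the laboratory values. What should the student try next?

I would look first at which pixels survive the masks. An NDVI cutoff of 0.65 removes soil well, and the shadow index should remove much of the deep shade. Losing some true canopy at the margins is unlikely to matter much after averaging.

Lush, sunlit grass, however, passes both tests, since its NDVI can match that of apple leaves. Each planting rectangle therefore averages tree and grass. A few percent of grass would be tolerable, but gaps between and within crowns could easily contribute tens of percent, varying with tree size. That adds spectral variation unrelated to leaf nitrogen, and regression responds by pulling predictions towards the mean. Compression accompanies any weak model, so it does not prove this cause, but grass is the strongest suspect. Sampling twelve leaves adds noise too, though probably less.

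The student should isolate the crowns before trying more indices or a more elaborate model. Overlay the current mask on the images, then build a canopy height model from the overlapping photographs or LiDAR and retain only pixels above the grass, roughly 0.5 to 1 m. Hand-drawn crown interiors would provide a quick alternative. Keep the shadow mask and refit using the same folds, checking each orchard separately. Improvement would implicate the grass.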